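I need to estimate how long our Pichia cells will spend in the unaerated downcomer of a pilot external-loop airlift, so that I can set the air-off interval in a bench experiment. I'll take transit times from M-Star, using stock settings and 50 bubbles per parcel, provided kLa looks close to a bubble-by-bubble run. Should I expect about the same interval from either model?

No, expect the parcel model to give roughly double the interval. By default, parcel force grows with the square root of bubble count, which at 50 halves mean velocity in this kind of airlift. Your acceptance test would miss that, because kLa climbs only slightly.

Change the third-law coupling exponent from 0.5 to 1 and leave the parcels small. Confirm time-averaged velocity against the bubble-by-bubble run, separately from kLa. If you can measure downcomer speed, let that decide which setting is more realistic. Then set the air-off interval to downcomer length divided by the checked velocity.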